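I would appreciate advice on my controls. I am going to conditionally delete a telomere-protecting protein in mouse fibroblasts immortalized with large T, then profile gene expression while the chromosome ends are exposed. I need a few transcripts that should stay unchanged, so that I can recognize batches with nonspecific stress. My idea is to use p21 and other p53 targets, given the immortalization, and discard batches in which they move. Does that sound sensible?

That rule could discard exactly the batches in which your deletion worked. Removing TRF2 from large T mouse fibroblasts makes Cdkn1a, which encodes p21, one of the strongest hits. The wider p53 target set rises and proliferation stops. Either the damage activates p53 in spite of large T, or other stress pathways raise these transcripts while p53 stays largely blocked. For another protein whose loss causes severe, lasting damage, I would bet on induction and then test it.

Collect cells while the damage is present, around day seven if your protein is TRF2, and verify the deletion. Run triplicate quantitative PCR for Cdkn1a, Mdm2 and Gdf15 against undamaged cells, adding Cre-only cells if you use Cre. You can also look for Hallmark p53 enrichment in the expression profiles.

A coordinated increase means that you should not call the line p53-null or blame absent effects on large T. Without one, pursue any p53 questions in primary cells.

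Treat these genes as outcomes, and judge your batches by deletion efficiency, RNA quality and validated reference genes.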